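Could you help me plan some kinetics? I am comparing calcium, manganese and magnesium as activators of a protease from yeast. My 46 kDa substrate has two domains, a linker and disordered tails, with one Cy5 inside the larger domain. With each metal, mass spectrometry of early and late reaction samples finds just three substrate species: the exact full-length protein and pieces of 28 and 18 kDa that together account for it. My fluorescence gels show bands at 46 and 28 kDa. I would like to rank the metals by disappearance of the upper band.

Your readout is suitable. An internal dye misleads when a protease removes a short piece of tail and the labeled remainder runs with the intact protein. That situation calls for a dye at the tail's tip. Your mass spectra show that, with every metal, the large species is truly full length and cleavage gives two substantial pieces. Each cut moves the dye from 46 to 28 kDa, so keep your substrate and your ordinary gel.

1. Prepare reactions with identical enzyme, substrate, pH, salt and temperature, adding each metal at the same concentration.

2. Include a reaction without added metal and an enzyme-free reaction for each metal. If you have catalytically inactive protease, run it to check for contaminating activity.

3. Take a time-zero sample, then sample at about 2, 5, 10, 20, 40, 60 and 120 minutes. Stop each immediately in SDS sample buffer with excess EDTA, and heat it. Sample earlier if much of the substrate is gone by the first point.

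4. Load equal volumes on a 12% SDS gel. Scan Cy5 before staining, making sure no band saturates the detector.

5. Subtract background and measure both bands. Confirm that the lower one gains roughly what the upper one loses.

6. Call a metal activating if the 28 kDa product builds up above both negative controls.

7. Divide the 46 kDa signal by its starting value and fit F(t) = P + (1 − P)exp(−kt), where P is the fraction left at the plateau and k is the rate constant.

8. Calculate the initial rate, k(1 − P), for three independent runs per metal. Rank the means and show their spread.

Report the fragment sizes and any self-cleavage of the protease separately from the rates. State the metal concentration and buffer as well, because the order may change under other conditions.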